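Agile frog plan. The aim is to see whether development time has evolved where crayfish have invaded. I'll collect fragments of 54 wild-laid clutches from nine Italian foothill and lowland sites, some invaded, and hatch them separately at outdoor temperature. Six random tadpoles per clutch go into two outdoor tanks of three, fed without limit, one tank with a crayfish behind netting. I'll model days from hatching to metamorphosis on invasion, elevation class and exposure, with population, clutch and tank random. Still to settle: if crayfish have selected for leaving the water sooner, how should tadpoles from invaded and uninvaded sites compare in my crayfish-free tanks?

Tadpoles from invaded sites should reach metamorphosis in fewer days than those from uninvaded sites of the same elevation class, even without a crayfish present. If selection has shifted their baseline development rate, they will carry that shift into any tank. Rearing them under shared conditions removes differences in pond temperature, food and drying, while the elevation term allows for foothill and lowland populations differing anyway.

Since the eggs are wild-laid, could maternal provisioning produce the same pattern? It would have to differ consistently between invaded and uninvaded sites within elevation classes, and by enough to shift a larval period of roughly two to three months. Nothing about these sites suggests that. Yolk is used up around the start of feeding, and nearly all growth will come from the unlimited food I supply. Ordinary differences between mothers should mostly add scatter among the 54 clutches, which the clutch term accounts for, so provisioning doesn't change my prediction.

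The comparison to extract is therefore invaded minus uninvaded in the crayfish-free tanks, with the nine populations providing the replication. The exposed tanks address whether tadpoles also speed up when they detect crayfish, and an invasion-by-exposure interaction will test whether that response differs with invasion history. For an evolved shortening of baseline development, I expect a negative invasion coefficient, with invaded-site froglets emerging first.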